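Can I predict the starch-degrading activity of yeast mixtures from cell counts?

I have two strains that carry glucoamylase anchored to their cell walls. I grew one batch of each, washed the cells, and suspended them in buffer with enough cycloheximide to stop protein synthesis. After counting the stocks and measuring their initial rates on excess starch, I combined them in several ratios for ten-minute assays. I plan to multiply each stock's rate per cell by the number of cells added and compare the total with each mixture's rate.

Your plan is sound. Scaling by cell number goes wrong when cultures grow to different densities and the enzyme they accumulate levels off, so that output per cell differs between cultures. Your cells cannot make new protein, and they come from the very stocks you assayed. Each brings a fixed average load of enzyme, so twice as many cells supply twice as much.

Divide each stock's blank-corrected initial rate by the number of cells in its assay to get a₁ and a₂. For a mixture containing N₁ and N₂ cells, the expected rate is a₁N₁ + a₂N₂. Use the same volume, temperature, pH and starch concentration throughout, and keep the cells suspended. Take rates from the straight early portion of each time course.

Then subtract the expectation from the measured rate, carrying through the counting, pipetting and assay errors. Agreement means that the activities add. A reproducible difference would point to something in the reaction itself, such as cooperation between the enzymes. You do not need to grow any additional cultures.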